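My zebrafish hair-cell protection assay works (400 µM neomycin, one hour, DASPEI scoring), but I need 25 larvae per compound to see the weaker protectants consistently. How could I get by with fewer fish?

I'd first replace visual DASPEI scores with hair-cell counts in the same four or five identified neuromasts per larva, since coarse scoring can hide weak protection. Use a hair-cell GFP line, prelabel with YO-PRO-1, or fix and stain for parvalbumin. Around 10 larvae per group is usual for counts. Count blind and average within each fish, keeping the fish as your replicate.

Next, soften the insult. Neomycin at 400 µM is close to saturating, so modest protectants have little chance to show. Run 50, 100, 200 and 400 µM once and choose the dose leaving about 30 to 40% of hair cells, probably 100 to 200 µM. This is also the best change if you need DASPEI's speed.

Reduce variation by using one age, such as 5 dpf, randomising each clutch across treatments and transferring larvae in mesh baskets so exposure times match. Keep the medium constant, because calcium and magnesium affect neomycin toxicity. Test several compounds against shared controls on the same day.

For screening, start with six to eight larvae per compound, drop only the clearly inactive ones and confirm the rest on another clutch. Before switching, try a known weak protectant and calculate group size from that result. Improving the ratio of effect to standard deviation by half would take you from 25 fish to about 12.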